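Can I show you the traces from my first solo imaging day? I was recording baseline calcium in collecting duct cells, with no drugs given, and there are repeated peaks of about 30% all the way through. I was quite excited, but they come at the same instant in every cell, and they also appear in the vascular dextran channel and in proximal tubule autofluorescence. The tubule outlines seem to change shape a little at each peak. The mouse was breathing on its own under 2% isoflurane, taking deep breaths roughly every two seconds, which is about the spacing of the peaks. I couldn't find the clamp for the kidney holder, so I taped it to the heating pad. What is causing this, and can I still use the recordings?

Those peaks are almost certainly breathing artefact, I'm afraid. They match the breaths, distort the outlines and appear in channels that don't report calcium. Each breath shifts the kidney through the focal plane, and a holder taped to the pad can't resist that. It catches nearly everyone early on.

You may still rescue baseline levels and slow changes. Use the dextran channel to identify the displaced frames, remove them from every channel while keeping the original timestamps, and register the rest in Fiji. Registration can't repair focus shifts, and dividing by dextran won't reliably cancel them. If autofluorescence is then flat, calcium events lasting several breaths in individual cells are believable. Don't use these recordings for fast events or oscillation frequency.

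Next time, bolt or clamp the holder to the stage, with any sturdy lab clamp if necessary, so that it doesn't touch the chest. Leave the pedicle slack and bed the kidney in 1.5 to 2% agarose cooled to body temperature.

Also, 30 deep breaths a minute means the mouse was too deeply anaesthetised. Ease down to about 1 to 1.5% isoflurane, aiming for roughly 60 to 100 gentle breaths a minute with no toe-pinch response, and keep it at 37 °C. Before recording, check that 30 seconds of autofluorescence stays within a few percent. If it won't, ventilate and gate acquisition to the breaths.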